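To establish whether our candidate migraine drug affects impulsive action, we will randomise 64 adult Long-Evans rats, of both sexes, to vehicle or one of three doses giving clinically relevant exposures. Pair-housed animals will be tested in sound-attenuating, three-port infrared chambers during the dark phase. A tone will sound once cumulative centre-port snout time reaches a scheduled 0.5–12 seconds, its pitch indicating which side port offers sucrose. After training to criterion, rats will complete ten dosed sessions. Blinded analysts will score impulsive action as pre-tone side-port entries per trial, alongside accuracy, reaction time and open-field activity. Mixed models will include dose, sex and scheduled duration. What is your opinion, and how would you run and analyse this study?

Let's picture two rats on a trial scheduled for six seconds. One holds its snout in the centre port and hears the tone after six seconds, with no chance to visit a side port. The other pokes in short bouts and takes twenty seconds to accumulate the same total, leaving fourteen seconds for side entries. Now suppose that second rat never reaches a side port, and turns back each time. What would we score? Both rats get zero, although only one waited. Because the timer keeps accumulated time, starting a response and cancelling it costs little, and a trained rat has little reason to complete the trip before hearing the pitch. These aborted responses may therefore be the commoner form of impulsive action. If the drug increases them, side entries alone could falsely reassure us.

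Could they just be fidgeting or lost interest? Very brief gaps may be sensor flicker, and long absences may be disengagement, so we can set duration limits blind to dose and check them on video. Reaction time and open-field activity will help flag sedation or hyperactivity. A prompt withdrawal and return remains a failure to wait, and should be most likely when the wait is long.

I would keep the cumulative task and dosing, with two additions. We should timestamp the centre port and prespecify pre-tone withdrawals that return without a side visit, per trial, as a main impulsivity outcome beside side entries. We should also compare dose effects on both measures at short and long holds, split in advance at about four seconds.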